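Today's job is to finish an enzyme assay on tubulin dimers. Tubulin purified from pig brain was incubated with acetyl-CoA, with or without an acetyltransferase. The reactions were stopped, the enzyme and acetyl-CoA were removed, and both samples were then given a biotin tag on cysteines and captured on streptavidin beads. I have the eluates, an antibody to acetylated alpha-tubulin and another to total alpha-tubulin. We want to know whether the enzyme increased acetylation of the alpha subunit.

Does it matter that the target itself carries the handle? It would if this were a terminal fusion present while the enzyme worked, because such tags can suppress acetylation. I would then want untagged target, recovered through a partner.

But this biotin went on after the reaction ended. The enzyme saw native tubulin, so the tag cannot have hindered it. I will blot the eluates as they are, divide the acetylated signal by total alpha-tubulin for each, and compare the ratios with and without enzyme. Nothing needs redesigning.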